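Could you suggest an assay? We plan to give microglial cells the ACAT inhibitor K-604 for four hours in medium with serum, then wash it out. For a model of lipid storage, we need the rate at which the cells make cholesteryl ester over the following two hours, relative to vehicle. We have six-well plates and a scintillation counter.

I first checked whether your treatment could raise the signal by a route you don't mean to measure. That happens in bacterial efflux mutants, where a gene used to report iron shortage responds to envelope stress instead. Here, cholesterol collects beside blocked ACAT and drives esterification above vehicle after washout. Anyone asking about enzyme recovery would be misled, and would need lysates in micelles with excess cholesterol.

Your model, though, needs the cells' actual flux, and ester made from accumulated cholesterol belongs in it. Use the ordinary intact-cell assay. Wash both groups alike, give short pulses of labelled oleate across the two hours, separate the lipids by thin-layer chromatography and count the cholesteryl ester band. Normalise to protein and time-matched vehicle, and keep any overshoot in the model.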